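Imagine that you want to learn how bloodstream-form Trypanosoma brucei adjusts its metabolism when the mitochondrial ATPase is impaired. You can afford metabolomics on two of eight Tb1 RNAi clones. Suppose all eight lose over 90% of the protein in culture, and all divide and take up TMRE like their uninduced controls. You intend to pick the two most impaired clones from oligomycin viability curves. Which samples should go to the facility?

Notice that these clones keep growing with less than a tenth of their Tb1. In such cells, oligomycin lowers its IC50 only about twofold, so you would be choosing expensive samples from small differences that plate scatter could reorder.

You get a much wider window by blocking the delivery of ATP to the enzyme. Carboxyatractyloside inhibits the mitochondrial ADP/ATP carrier, and its IC50 falls tenfold or more after this kind of knockdown. Titrate it from 0.98 to 4000 µM against each clone, induced and uninduced, and divide the uninduced IC50 by the induced value. Include the parental line, with and without inducer, to see how much a ratio wanders by chance.

Now, the biggest ratio need not mark the fewest complexes. These knockdowns also lose about half their carrier, and that could account for some of the sensitivity. So take your shortlist to blue native immunoblots and a carrier blot.

If a clone stands out only for low carrier, pass over it. If the top two also show the clearest loss of FoF1 monomers and dimers, with free F1 accumulating, send those two.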